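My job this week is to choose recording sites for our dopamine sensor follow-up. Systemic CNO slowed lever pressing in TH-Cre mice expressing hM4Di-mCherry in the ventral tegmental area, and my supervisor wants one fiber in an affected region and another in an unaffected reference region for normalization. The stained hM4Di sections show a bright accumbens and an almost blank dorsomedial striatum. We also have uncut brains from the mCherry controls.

The dorsomedial striatum is tempting, but blank staining only tells me that little receptor is detectable there. The fusion can miss axons even with antibodies, and inhibiting their cell bodies could still lower release. Normalizing to that site could hide a real effect.

I will map the unfused mCherry controls first, checking that injections and labeled cell bodies are comparable and processing both groups identically. Anywhere they show axons is potentially affected. Whichever reference I choose, I must measure release there with and without CNO before relying on it.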